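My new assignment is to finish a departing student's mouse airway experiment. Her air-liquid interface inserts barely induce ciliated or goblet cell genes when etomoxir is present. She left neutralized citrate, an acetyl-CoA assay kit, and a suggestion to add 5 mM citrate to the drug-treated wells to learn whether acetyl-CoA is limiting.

The kit can wait until I have tested citrate alone on those genes. At 5 mM, citrate or acetate can block differentiation, possibly through feedback on fat oxidation, masking a rescue despite delivering acetyl-CoA. If that happens here, I will lower the dose.

I also want to know whether inhibiting SLC25A1 or ATP citrate lyase, which supply cytosolic acetyl-CoA, mimics etomoxir. That can reduce ciliation, but results conflict across labs, so I must check. Unchanged cilia will convince me only once I have verified depletion and tried knockdown or BMS-303141.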